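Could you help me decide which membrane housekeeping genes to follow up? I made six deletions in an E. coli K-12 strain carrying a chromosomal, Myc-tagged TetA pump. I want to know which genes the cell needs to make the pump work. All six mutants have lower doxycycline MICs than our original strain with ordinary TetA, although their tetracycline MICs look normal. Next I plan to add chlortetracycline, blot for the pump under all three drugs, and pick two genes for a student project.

A shortlist drawn up now could credit six genes with a defect caused by the Myc tag. Every mutant differs from your reference in both the deletion and the tag. Normal tetracycline values do not clear the tag, which can leave one resistance intact and cut a closely related one severalfold. Evidence for such behaviour is limited, so test it directly for TetA.

First, measure MICs of all three drugs for the untagged strain, the tagged strain without deletions, and a matched strain lacking TetA. Include your mutants in the same run. Use twofold steps from the pump-free MIC to double the untagged MIC. If wells are scarce, centre the tagged range near a quarter of the untagged value and go down to at least one thirty-second, lower for mutants if needed. Do not drop a drug.

Second, calculate untagged/tagged for the tag's cost and tagged/pump-free for the protection left. Report both for each drug, and repeat any one-dilution gap before trusting it.

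Third, decide whether the background is usable. A weakened pump can still report expression if it protects clearly against all three drugs. If it barely beats the pump-free strain, change the tag. Measuring native pump activity would also require an unimpaired construct.

Fourth, rank the genes by tagged MIC divided by mutant MIC. This is the comparison that decides your shortlist. A mutant that matches the tagged strain shows no effect of its deletion, however far both lie below the original.

Fifth, choose blot doses from the tagged strain's MICs, since doses based on the original may halt growth. Find each drug's induction window with a dilution series, watching growth in the mutants too, and load the tagged strain as the control.

Finally, tagging may shift the dose response, so check tetA transcripts in the untagged strain before describing native regulation.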